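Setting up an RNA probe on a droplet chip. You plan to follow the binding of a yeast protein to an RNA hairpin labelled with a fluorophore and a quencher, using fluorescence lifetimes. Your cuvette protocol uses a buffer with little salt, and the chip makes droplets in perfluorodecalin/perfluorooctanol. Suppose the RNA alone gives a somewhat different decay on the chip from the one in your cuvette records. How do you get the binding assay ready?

Look at the salt first. A DNA hairpin labelled with fluorescein and dabcyl has a distorted decay at low salt in droplets in this carrier, and raising NaCl to 150 mM restores the cuvette decay. Whether RNA shares that behaviour or that remedy is not established, so test your own probe as follows.

1. Prepare one sample of folded RNA in your intended buffer, without protein, and let it equilibrate. Put part in a cuvette and run the rest as droplets. Using one sample keeps preparation differences out of the comparison.

2. Record both decays on the same instrument, with repeats. If lifetimes or amplitudes differ by more than the repeats scatter, the droplet format is affecting the assay. Do not substitute a cuvette salt series. The DNA hairpin looks identical at both salt levels in a cuvette and still misbehaves in droplets.

3. If the formats agree, keep your buffer. If they disagree, try 150 mM NaCl. The conditions that work for the DNA hairpin are 1 µM probe in 25 mM Tris at pH 7.5, 150 mM NaCl and 0.2 mM MgCl2. Repeat steps 1 and 2 with both portions in the new buffer.

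4. Put the chosen buffer in every aqueous inlet, including the protein line. Any salt-free stream lowers the concentration in the finished droplet.

5. Confirm that the yeast protein still binds at the higher salt, because salt can change binding to nucleic acids.

6. If binding requires low salt and the decays disagree there, first try a surfactant designed to keep biomolecules away from the water-oil interface. The interface is only the likely culprit and this fix is unproven for the distortion, so repeat the paired measurement afterwards.

Run the binding assay in the conditions where the protein binds and the free RNA gives the same decay in droplets and cuvette.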